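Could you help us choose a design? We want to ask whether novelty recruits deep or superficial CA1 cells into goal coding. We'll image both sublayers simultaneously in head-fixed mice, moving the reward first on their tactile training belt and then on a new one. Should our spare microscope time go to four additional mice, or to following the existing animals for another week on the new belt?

Day-to-day differences in motivation won't separate your sublayers, because you record them together.

What your contrast does contain is two changes made at once: the surroundings become unfamiliar, and the animal meets its task in a second place. Extra subjects cannot disentangle factors that always coincide. You need an occasion when one has faded and the other remains.

If deep cells switched to following the reward, you might label them novelty-sensitive when they actually reflect prior training. Goal referencing can dominate a second belt even after equal practice. That finding rests on little evidence, and other labs see only modest changes in virtual reality, so check it in each sublayer.

Take the extra week. Counterbalance belt order, finish the baseline before the switch, and keep your first-exposure test. Then train with a fixed reward until the lap counts match, and repeat the half-belt move. Leave a few animals on their original belt with the same testing schedule. Describe a sublayer's response as novelty-related only if it subsides toward that sublayer's own baseline.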